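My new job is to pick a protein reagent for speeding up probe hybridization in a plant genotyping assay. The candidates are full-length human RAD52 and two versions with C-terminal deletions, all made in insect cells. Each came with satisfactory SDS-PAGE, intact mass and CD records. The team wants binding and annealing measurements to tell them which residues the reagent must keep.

Normally I would rank the tubes as supplied, but that might just rank their open-ring content. Deletions here can favor closed rings, which pass the same quality tests, bind ssDNA some ten times more weakly and gain nothing from RPA. I could end up calling residues essential for binding when they only affect closure.

Reports conflict, and some stocks may be wholly closed, so I need to look. I'll resolve each by high-resolution cation exchange, identify the peaks by electron microscopy, and assay equal ring concentrations of one form, open if available.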